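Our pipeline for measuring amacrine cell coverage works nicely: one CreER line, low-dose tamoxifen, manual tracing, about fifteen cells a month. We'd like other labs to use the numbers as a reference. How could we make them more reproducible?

The biggest gain would come from showing that the numbers hold with a second labelling method. One CreER line at low dose may favour the cells that express it most strongly, and tracing more of them won't reveal that bias. I'd work in this order.

1. Check 10 to 15 cells labelled independently, by dye filling or sparse AAV, at matched retinal positions. A second driver is better if a good one exists. Use mice without your CreER allele, since any effect it might have on arbor growth would otherwise appear in both sets. Also compare two tamoxifen doses and include a no-tamoxifen control.
2. Define the measurement exactly. State how you identify the subtype, whether the field is a convex hull or a tighter outline, and which cells you exclude. Choosing only isolated arbors can favour small ones, so log every rejection.
3. If you report coverage factor, get density from a marker or full labelling of that type in the same region, since sparse labelling can't supply it.
4. Record eccentricity, quadrant, age, sex and strain for every cell. Standardise fixation, mount with spacers, and measure shrinkage in a few retinas, because 10% linear shrinkage removes 19% of the area.
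5. Have a second person trace about 20% of the cells blind, and report the typical difference between tracers. Use the disagreements to tighten your written rules.
6. Spread the sampling across animals. Three to five cells from each of ten or so mice, from at least three litters, is a sensible start and about three months' work. Report the spread between animals and confidence intervals from a model that treats mouse as a random effect. Give the number of lines alongside the numbers of cells and mice, and describe the values as specific to your line until they're confirmed independently.
7. Deposit the calibrated stacks, SWC tracings, metadata and analysis code with a versioned protocol.

Before release, ask another lab to trace ten of your stacks and then prepare a few retinas themselves, which separates analysis differences from preparation differences. Those ten stacks and your tracings also make a useful practice set for newcomers. At your throughput, I'd keep tracing manually and automate only the measurements.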